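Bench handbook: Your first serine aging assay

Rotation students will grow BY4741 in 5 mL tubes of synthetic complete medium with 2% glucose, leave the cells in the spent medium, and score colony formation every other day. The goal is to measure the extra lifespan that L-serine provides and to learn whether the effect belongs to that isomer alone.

Under these conditions, D-serine lengthens lifespan at 10–30 mM but leaves it unchanged at 5 mM.

1. Begin with each isomer at 5 mM, added at inoculation, because only L-serine works at that dose.
2. Match any higher doses between isomers, so that they remain comparable.
3. Age untreated tubes alongside, with everything in triplicate, because a high-dose D-serine baseline conceals part of the benefit.
4. Compare mean lifespans with confidence intervals. Record L minus untreated as the extra lifespan, and judge specificity from the 5 mM tubes.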